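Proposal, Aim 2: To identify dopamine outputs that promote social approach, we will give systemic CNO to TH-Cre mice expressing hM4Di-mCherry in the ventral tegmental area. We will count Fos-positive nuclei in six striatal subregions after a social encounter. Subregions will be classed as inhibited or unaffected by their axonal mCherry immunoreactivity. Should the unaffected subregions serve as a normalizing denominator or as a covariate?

Review: Both analyses assume that a connection is untouched wherever the effector can't be seen. Yet an effector can work in one compartment of a cell and change what happens in another that contains hardly any of it. Here, receptors on midbrain somata could reduce dopamine release in your weakly stained reference regions. Adjusting to those regions would conceal their response and distort the others.

The classification is unsafe because hM4Di-mCherry can underrepresent striatal projections relative to unfused mCherry, despite immunostaining and comparable somatic labeling. Receptor trafficking is probably responsible. A pale dorsal striatum thus cannot be labeled "unaffected".

Please add mCherry-only mice matched for vector, injection and expression time, verify similar cell-body labeling, and define potentially affected territory from their axons. Give them CNO too, and compare Fos between groups in each subregion. Reserve "unaffected" for sites where measured dopamine release is unchanged by CNO.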